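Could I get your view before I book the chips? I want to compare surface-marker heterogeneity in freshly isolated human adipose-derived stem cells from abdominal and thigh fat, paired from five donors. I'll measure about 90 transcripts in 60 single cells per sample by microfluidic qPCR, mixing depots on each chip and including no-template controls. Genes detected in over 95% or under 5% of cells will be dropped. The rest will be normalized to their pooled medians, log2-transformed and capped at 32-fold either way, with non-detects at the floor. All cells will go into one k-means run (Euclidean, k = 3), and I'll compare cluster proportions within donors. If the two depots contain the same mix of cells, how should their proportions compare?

The first thing I wonder about is k = 3, because k-means will return three groups even from a smooth continuum. That would matter if you were claiming that exactly three natural cell types exist. Could it make identical depots look different, though? All the cells go into one run, so both depots are divided by the same boundaries, and the algorithm never sees their labels. Two samples from the same distribution have the same expected share in each region, however arbitrary the boundaries are. The same would hold with two clusters or five.

The preprocessing is shared as well. Gene filtering, pooled medians, capping and flooring non-detects all affect where the boundaries fall, but they treat both depots alike. Mixing depots on each chip keeps chip effects from tracking depot, and pairing takes care of differences between donors.

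That leaves sampling noise. For a cluster holding a third of the cells, 60 cells gives a standard error of roughly 6 percentage points per sample, or about 9 for the difference between depots. A gap of 10 to 15 points in one donor would be unremarkable. Averaged over five donors, the standard error of the difference falls to roughly 4 points.

So if the depots contain the same mix, their cluster proportions should match within that sampling scatter, with paired differences centred on zero and no systematic excess in either abdomen or thigh.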